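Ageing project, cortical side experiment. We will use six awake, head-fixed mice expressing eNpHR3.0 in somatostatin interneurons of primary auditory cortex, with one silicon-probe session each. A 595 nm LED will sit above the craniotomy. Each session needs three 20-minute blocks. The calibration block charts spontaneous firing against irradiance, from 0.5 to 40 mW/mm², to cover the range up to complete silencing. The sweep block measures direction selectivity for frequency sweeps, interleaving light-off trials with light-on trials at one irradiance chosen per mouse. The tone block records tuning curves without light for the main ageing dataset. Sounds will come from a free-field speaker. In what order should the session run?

The same cortex passes through all three blocks, so each inherits whatever the previous one did to it. The tone block uses no light and feeds the main ageing dataset, giving it the strongest claim on unperturbed tissue. Early probe drift is handled by normal settling, and twenty minutes of moderate, unreinforced tones should do little to later direction selectivity. The free-field speaker imposes no ordering constraint.

Calibration appears to belong next, because the sweep irradiance depends on it. However, choosing that irradiance does not require the whole curve. Running up to 40 mW/mm² deliberately removes a major source of inhibition, repeatedly, in awake cortex. That risks epileptiform activity and lasting changes in responsiveness, with chloride loading and rebound firing in the interneurons as well. Evidence for the lasting changes is mixed across labs. Modest heating and pump inactivation should subside between trials or shortly afterwards. A network altered by runaway firing cannot be assumed to recover as quickly.

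The sweep block would then inherit that state. Interleaving protects against slow changes in arousal and unit isolation, but both trial types would come from already altered cortex. Because direction selectivity depends partly on inhibition, the light-off baseline could be wrong with no earlier sweep responses to reveal it. With six mice and one session each, there is no second recording to fall back on.

Only the low end of the calibration therefore needs to precede the sweeps. Postponing the remainder exposes the top of the curve to somewhat more drift, a tolerable cost for the least delicate measurement, and adds essentially no recording time.

Run tones first, sweeps second and the high-irradiance calibration last. Just before the sweeps, run only the lowest calibration steps in ascending order, stopping at the first irradiance that clearly changes firing, and use that level. Lasting disruption from complete silencing is a risk rather than a certainty, but I am fairly confident this order is best.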